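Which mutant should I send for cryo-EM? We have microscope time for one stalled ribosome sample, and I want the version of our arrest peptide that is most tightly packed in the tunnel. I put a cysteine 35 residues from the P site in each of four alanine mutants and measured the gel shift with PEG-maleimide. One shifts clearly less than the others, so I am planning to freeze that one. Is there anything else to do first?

Your shifts reflect both whether the cysteine has emerged and how well that particular mutant labels outside the ribosome. That ceiling can differ about twofold and can be lower for extended chains, so your favourite might be the least compact.

Before freezing, test cysteines at 20, 25, 30, 35, 40 and 45 residues in every mutant, going further if labelling hasn't levelled off. Divide each shifted fraction by that mutant's own outer plateau, and find where the ratio passes one half. Send the mutant whose crossing lies farthest from the P site.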